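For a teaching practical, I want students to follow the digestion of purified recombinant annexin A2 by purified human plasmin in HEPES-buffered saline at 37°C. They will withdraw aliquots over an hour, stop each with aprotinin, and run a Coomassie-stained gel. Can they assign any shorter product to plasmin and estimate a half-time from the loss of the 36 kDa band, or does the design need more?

Yes, they can, and aprotinin is all you need to stop the reaction. Assigning an annexin A2 fragment is harder on HUV-EC-C cells grown with serum. There, two protease activities give products of almost the same size, and either chymostatin or a plasmin inhibitor alone leaves cleaved protein. Your tubes contain purified substrate and one purified enzyme in a defined buffer, so no second protease is present to contribute to the band.

Prepare the stop tubes beforehand, with aprotinin in clear molar excess over the plasmin in each aliquot. For time zero, mix the plasmin with aprotinin before adding substrate. Also incubate annexin A2 without enzyme for the full hour as the usual stability control. Have students mix each timed aliquot into its stop tube immediately, then heat it in SDS sample buffer and load equal volumes.

They should divide each 36 kDa band intensity by the time-zero value, plot the result against time, and read off when it reaches one half. Run the practical with the single inhibitor and have them attribute the fragment to plasmin.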